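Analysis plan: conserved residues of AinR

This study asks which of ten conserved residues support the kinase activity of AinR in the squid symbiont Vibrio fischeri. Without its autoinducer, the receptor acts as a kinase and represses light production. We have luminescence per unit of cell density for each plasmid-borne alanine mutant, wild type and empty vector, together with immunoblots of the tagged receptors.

No residue will be called unimportant from luminescence, because a severely weakened kinase can still repress fully. Blots and additional replicates cannot detect this.

We will purify the variants, fully repressing ones first, with the receiver aspartate changed to alanine in all proteins, including the reference. Autophosphorylation with [γ-32P]ATP will be measured at least three times within the linear range. Relative activity equals the mutant's slope of background-subtracted label per protein against time, divided by the reference slope. Values clearly below a cutoff outside reference variation, provisionally 0.5, mark important residues despite normal repression.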